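A quenched Cy5 probe glows faintly on ordinary skin, before any enzyme has switched it on. According to my reading, if it is left unwashed, that light gets booked as activation, so healthy tissue looks active and tumors stand out less.

Something similar affects maps of resilin, an elastic protein in insect skeletons. Neighbouring cuticle shares its blue fluorescence, so outlining the blue tends to take in too much. Neither measurement can tell who supplied the signal.

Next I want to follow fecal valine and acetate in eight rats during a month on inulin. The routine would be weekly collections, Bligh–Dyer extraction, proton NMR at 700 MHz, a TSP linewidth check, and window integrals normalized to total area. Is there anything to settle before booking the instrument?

My windows are just as undiscriminating, and whatever shares them will be added in. Valine is my resilin, and leftover large molecules are probably my cuticle. Its small peak could be badly inflated, and changing residue could draw a false time course. Normalizing only rescales the sum.

So I must allow for broad, sample-dependent background at 1–5 ppm, which Bligh–Dyer extracts can carry while passing the linewidth check. I'll ultrafilter matched fecal water from each week through well-rinsed 3 kDa membranes. In the extract spectra, I'll subtract from each point the minimum within 175 Hz either side and re-zero on an empty region. Then I'll adjust that width against the filtrates and fix it for the whole series before integrating.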